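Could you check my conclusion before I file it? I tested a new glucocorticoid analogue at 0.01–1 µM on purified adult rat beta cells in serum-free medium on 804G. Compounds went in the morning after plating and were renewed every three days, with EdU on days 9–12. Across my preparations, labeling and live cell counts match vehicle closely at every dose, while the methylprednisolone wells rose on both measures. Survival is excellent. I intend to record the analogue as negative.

Go ahead and record it as negative. A flat glucocorticoid result becomes doubtful when these cells have waited until around day 6 for their first dose, because they can lose responsiveness while staying viable. Yours were dosed on day 1, and methylprednisolone worked on that schedule. Labeling on days 9–12 is also sound, since continuous exposure keeps bringing cells into cycle for about two weeks. Summarize each dose against vehicle, with confidence intervals across preparations, and report no detectable proliferative activity at 0.01–1 µM under these conditions.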